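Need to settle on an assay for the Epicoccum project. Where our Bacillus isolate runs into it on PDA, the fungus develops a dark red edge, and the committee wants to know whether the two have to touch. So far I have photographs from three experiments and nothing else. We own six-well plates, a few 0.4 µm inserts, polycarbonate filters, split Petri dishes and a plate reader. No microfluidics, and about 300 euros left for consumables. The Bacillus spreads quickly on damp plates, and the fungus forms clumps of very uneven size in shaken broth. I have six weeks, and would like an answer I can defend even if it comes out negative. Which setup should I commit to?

Commit to the Bacillus on a polycarbonate filter (pores 0.2 µm, or at most 0.4), starting on PDA. This stays close to the conditions that work, whereas broth adds clump variation and split dishes test only volatiles.

Dry the plates for 30 minutes, lay the filter just ahead of the fungal margin, and spot 2 µL of bacteria on it. Spend week one finding how close you can get without escapes. If it keeps overrunning the rim, seat your inserts on the agar, since their walls help contain it.

Run four plates per treatment on three separate dates:

- Grow Bacillus on the filter as your test.
- Allow direct contact as the positive control.
- Use a sterile filter as the negative control.
- Grow Bacillus on a filter for two days, lift it off, and let the fungus cross that agar.

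Photograph daily under fixed lighting and measure redness blind in ImageJ. Culture swabs from beneath and beside each filter, excluding any leaks.

Reddening without escape shows that touch is unnecessary, though pH or nutrient depletion could be responsible, so check the agar with pH strips. If only direct contact works, repeat with sparse fungus, since dense mycelium may get too little signal per cell to redden. Use agar with no added carbon or nitrogen, feeding each partner from its own 15 mm PDA plug. This may not suit Epicoccum, so check in week one that it spreads without reddening alone. If only contact works there too, you can defend "requires contact or very close proximity under these conditions", provided a dye crosses your filters and the fungus got within a millimetre or two of the bacteria.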